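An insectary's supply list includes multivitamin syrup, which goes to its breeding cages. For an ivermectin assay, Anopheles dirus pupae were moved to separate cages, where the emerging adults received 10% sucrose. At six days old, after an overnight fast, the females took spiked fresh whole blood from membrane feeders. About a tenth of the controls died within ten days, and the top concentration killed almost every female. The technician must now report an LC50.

**1. When can feeding practices distort this kind of estimate?**

Multivitamins given right up to the fast can raise the An. dirus LC50 by more than half. Limiting them to the first 48 hours of adult life appears to help control survival with much less inflation. Serving the drug in plasma also distorts results, lowering mortality in An. dirus but raising it in An. minimus relative to whole blood.

**2. Does either concern apply to these females?**

No. The syrup went to the breeding cages, while the test adults emerged elsewhere and received plain sucrose. Their drug meal was fresh whole blood. Losing about a tenth of the controls is ordinary on sucrose and gives no reason to repeat the assay.

**3. What should the technician calculate?**

The standard fit is appropriate: mortality = b + (1 − b) × C^h / (LC50^h + C^h). Here C is the meal concentration, h is the slope, and b is baseline mortality, estimated with the controls included. The fitted LC50 and its confidence interval can be reported for this colony as they stand.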